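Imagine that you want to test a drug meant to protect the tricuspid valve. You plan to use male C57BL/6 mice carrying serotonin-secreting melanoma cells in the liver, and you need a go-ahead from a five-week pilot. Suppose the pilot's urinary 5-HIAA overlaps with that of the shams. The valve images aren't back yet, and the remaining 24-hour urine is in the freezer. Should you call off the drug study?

Don't call it off yet. In such mice, the right heart valves can enlarge while 5-HIAA barely moves, so you might be abandoning the very disease you hoped to treat. Thaw that urine and measure serotonin and creatinine too. Then compare log(serotonin/creatinine) with the concurrent shams, which can uncover a difference the metabolite misses. Different labs see different results, so check which marker separates your own animals. If serotonin alone does, keep planning the drug study with serotonin as your main urine readout, and report both markers.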